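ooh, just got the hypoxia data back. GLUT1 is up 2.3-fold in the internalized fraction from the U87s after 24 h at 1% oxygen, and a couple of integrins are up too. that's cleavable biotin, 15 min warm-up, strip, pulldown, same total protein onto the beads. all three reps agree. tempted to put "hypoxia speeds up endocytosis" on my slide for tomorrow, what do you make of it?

I'd hold off on that wording. GLUT1 is a classic HIF-1 target, and hypoxia also induces some integrins, so my bet is that there was more on the surface to label. With 2.3 times as much surface GLUT1, you'd get your result at an unchanged endocytic rate, and equal protein loading wouldn't correct for it.

For tomorrow, try "Hypoxia increases GLUT1 and selected integrins in the internalized fraction." If you have proteomics data, check tonight whether most other surface cargoes stay level before normalization, which would argue against a general speed-up. Blotting leftover inputs would also reveal GLUT1 induction (don't boil them, as it aggregates).

To test the rate, run these in both conditions:

- Keep a labeled, unstripped dish on ice to measure the starting surface pool.
- Strip another without warming to measure background.
- Warm others for 2, 5, 10 and 15 minutes before stripping, since recycling already contributes by 15. Use pre-equilibrated medium for the hypoxic cells to limit reoxygenation.

Subtract background, divide by the surface signal and compare the early slopes. A steeper slope in hypoxia earns you "faster endocytosis" for those proteins. Matching curves mean more cargo at the same rate, while curves that separate only later suggest slower recycling or degradation.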